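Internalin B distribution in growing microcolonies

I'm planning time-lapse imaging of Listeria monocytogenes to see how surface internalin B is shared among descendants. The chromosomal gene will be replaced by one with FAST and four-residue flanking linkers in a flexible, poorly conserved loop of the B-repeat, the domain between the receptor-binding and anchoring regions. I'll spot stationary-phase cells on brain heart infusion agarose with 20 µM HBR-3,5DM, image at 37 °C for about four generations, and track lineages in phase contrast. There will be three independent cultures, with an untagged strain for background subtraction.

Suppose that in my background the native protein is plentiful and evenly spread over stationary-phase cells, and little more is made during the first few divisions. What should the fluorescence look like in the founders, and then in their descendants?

An internal tag could mislead if it disrupted folding or anchoring. However, FAST is only 14 kDa, sits between linkers in a flexible loop, and leaves both the signal peptide and the wall-binding GW domains intact, so the fusion should follow the native protein. FAST can fold after secretion and needs no maturation. Its fluorogen also exchanges continually with the supply in the pad, so fading under modest illumination should mainly reflect protein dilution.

With little new synthesis, each founder's stock is spread over a growing surface. Old poles, where the wall turns over slowly, may retain somewhat more, and a little of this noncovalently attached protein may be shed.

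The founders should therefore be bright, with fairly even fluorescence around their outlines. Their descendants should share that signal and grow progressively dimmer, averaging roughly half as much per cell at each division. By four generations they should be near one-sixteenth of the founder's level, while the background-subtracted total for the microcolony stays roughly constant.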